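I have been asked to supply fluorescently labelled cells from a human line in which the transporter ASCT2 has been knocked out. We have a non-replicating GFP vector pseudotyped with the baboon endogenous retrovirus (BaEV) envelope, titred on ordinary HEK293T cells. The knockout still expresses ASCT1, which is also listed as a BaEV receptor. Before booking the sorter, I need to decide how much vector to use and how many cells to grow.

My first thought is to double the usual dose, but our titre mostly reflects entry through ASCT2. Human ASCT1 alone admits BaEV vectors very poorly, so the effective titre could be a thousandfold lower or worse. A dose that labels most parental cells might label one knockout cell in a thousand. Spinoculation would recover only severalfold.

Fusion data would not reassure me, because ASCT1 supports strong fusion despite poor vector entry. Nor would entry into supposedly resistant host cells given ASCT1, since their own receptor subunits may contribute. I need entry measured in a knockout background.

1. I will ask whether BaEV matters to the experiment. If we only need GFP delivered, I will use VSV-G, which does not depend on ASCT2. For a short co-culture, a tracking dye may do.
2. If BaEV is required, I will pilot several doses on this exact clone, alongside parental cells and a knockout lacking both transporters. All get identical handling, since spinoculation can raise background too. I want about 100 positive events, which means a million cells at 0.01%.
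3. I will subtract background to get the positive fraction f, then calculate relative efficiency as r = −ln(1 − f)/MOI, where MOI is the nominal multiplicity of infection. I can predict other doses with f = 1 − exp(−r × MOI), but only within the tested range.
4. I will calculate cells to sort as required yield/(f × recovery). If f were 0.001 and recovery 50%, collecting 100,000 cells would mean sorting 200 million.
5. If that exceeds our vector supply or sorter time, I will change the label, or sort a few cells and expand them. I will then recheck receptor expression, because rare positives may be unrepresentative.

The thousandfold figure rests on limited evidence and varies between clones, so my pilot will set the booking.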